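To a fly neurobiologist, fixing a brain would seem to end any chance of reading its fluorescent lactate sensor. But a short, cold fixation leaves relative differences between genotypes detectable, perhaps by preserving the sensor's conformation, so brains can be collected together and imaged later.

A live/dead stain sounds equally pointless on coral algae preserved in formalin. Reportedly, though, trypan blue enters the cells that died beforehand and stays out of those that were living, and no one knows why. In each case, information persists through a step expected to wipe it out.

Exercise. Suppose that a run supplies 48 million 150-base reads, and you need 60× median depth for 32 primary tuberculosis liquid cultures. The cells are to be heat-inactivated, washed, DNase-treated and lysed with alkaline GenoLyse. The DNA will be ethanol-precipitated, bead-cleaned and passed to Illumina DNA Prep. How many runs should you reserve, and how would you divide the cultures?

Solution. The calculation depends on how much usable material outlives a destructive step, a quantity that people tend to set too low. Lysis matches fixation, and DNA fit for tagmentation matches the lingering signal. Since alkali separates strands, you might reserve extra runs, or demand CTAB extraction first, wasting money or time.

Analogy cannot supply the number. As a matter of observation, GenoLyse with these two purification steps can perform like CTAB, giving around 22× per million reads. The mechanism is unestablished. Three million reads should give about 66×, so reserve two runs of sixteen.

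That figure has little replication behind it, and the margin is narrow. Pilot individual cultures first, including sparse ones, with ten minutes of lysis at 95°C and an equal volume of AMPure XP beads. Don't apply the figure to another lysis reagent, because Xpert buffer produces high yields but failed libraries. Screen extracts with a roughly 600 bp mycobacterial PCR, which detects that problem, then set the final pooling from library quality and pilot depth.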